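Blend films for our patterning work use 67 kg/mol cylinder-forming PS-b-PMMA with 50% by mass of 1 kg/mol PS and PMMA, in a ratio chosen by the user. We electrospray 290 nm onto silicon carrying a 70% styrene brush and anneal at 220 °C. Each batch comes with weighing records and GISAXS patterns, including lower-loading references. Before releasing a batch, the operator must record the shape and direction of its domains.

1. Calculate total PS as (1 − h)f + hs, where h is the homopolymer fraction and f and s are the copolymer and additive PS fractions. The additive can change the shape, with lamellae appearing below roughly 0.46–0.60.
2. Check h, because disorder begins around 0.5 with PMMA alone and around 0.7 with PS-rich additions.
3. Provisionally enter cylinders as horizontal and lamellae as mostly vertical. This is the key step, since neat-copolymer rules say the opposite. Short chains probably gather at the substrate. Flat cylinders coat the brush with favorable PS, but flat lamellae would shut out too much PMMA homopolymer.
4. Locate q* using the lower-loading references, because the strongest peak may be another reflection.
5. Test your entry. Lying cylinders give a dominant in-plane peak near (√3/2)q*, mimicking 15% swelling. Standing lamellae give integer multiples of q* with no ring.
6. Examine a cross section, because surface dots may be spheres and the beamstop can conceal flat lamellae.
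7. Redetermine orientation after changing brush, chain length or thickness, because this guidance has little support beyond our recipe.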